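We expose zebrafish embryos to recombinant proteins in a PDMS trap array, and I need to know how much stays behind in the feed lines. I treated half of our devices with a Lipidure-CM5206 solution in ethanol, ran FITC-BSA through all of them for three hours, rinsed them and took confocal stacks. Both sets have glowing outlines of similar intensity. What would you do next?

Those outlines form when albumin sticks to hydrophobic PDMS and stays through the rinse. Similar brightness suggests that your treatment left the surface largely unprotected. Ethanol hardly swells PDMS, so the polymer probably never gained a hold. Chloroform does swell it, which is thought to let the chains enter and become caught on drying.

Keep your polymer and change its solvent. In a fume hood, dissolve 71 mg in 1 mL absolute ethanol plus 9 mL chloroform, giving 0.5 wt%. Using glass and PTFE, briefly fill and drain the bonded arrays, trying a spare first to check for warping or peeling.

Leftover chloroform will harm embryos, so vent and vacuum-dry until the weight is steady and the traps regain their size. Then sterilise and rinse with buffer. The blocking tolerates heat and ethanol washes.

Repeat your imaging at fixed settings, subtract the background, and divide the treated signal by the untreated signal. Expect a ratio clearly below one. Support for this recipe is limited to albumin, so also assay your own protein at the outlet.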